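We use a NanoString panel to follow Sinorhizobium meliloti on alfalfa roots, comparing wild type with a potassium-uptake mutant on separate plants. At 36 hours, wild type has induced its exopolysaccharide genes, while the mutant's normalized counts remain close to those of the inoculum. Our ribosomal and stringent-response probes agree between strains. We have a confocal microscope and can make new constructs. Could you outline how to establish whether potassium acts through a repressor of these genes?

First find out whether the mutant can induce any gene at 36 hours. A quiescent cell would miss whatever wild type activates on roots. Normalized probe counts, like sequencing reads, report relative abundance, so your control probes can look normal after synthesis has largely stopped.

1. Give both strains a fluorescent reporter driven by an unrelated inducer, such as anhydrotetracycline, and confirm induction in culture. Add an independent label for finding every cell. That label cannot demonstrate activity, because previously made protein persists.

2. Find the shortest pulse that clearly separates wild type from vehicle on roots. Two hours at 300 ng/mL is a macrophage recipe and may need adjusting.

3. Inoculate replicate plants with each strain. Pulse one set soon after colonization and another at 36 hours, each with vehicle controls. The early set establishes that the inducer reaches the mutant and the reporter works there.

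4. Image the roots and set the threshold from the vehicle samples. For each replicate, divide reporter-positive cells by all labeled cells. Compare with wild type at the same time, since even there only a minority may respond.

5. Plate parallel samples, as dead bacteria are also dark.

6. Interpret loss of an early response in viable mutants as quiescence. A preserved late response justifies studying specific regulation or differences in local environment. If wild type stays dark, the test tells you nothing.

7. Delete the candidate repressor in both backgrounds and measure a target transcript in culture and on roots. If the double mutant is derepressed in culture but remains low on roots, that repressor is not responsible.

8. Supply extra potassium and, separately, complement the transporter, then check expression and growth. Rescue implicates potassium shortage without proving a regulatory link.

The evidence for this kind of quiescence comes from one species in cultured macrophages, and it is unlikely if your mutant is demonstrably growing at 36 hours. For now, report only reduced expression of the exopolysaccharide genes.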